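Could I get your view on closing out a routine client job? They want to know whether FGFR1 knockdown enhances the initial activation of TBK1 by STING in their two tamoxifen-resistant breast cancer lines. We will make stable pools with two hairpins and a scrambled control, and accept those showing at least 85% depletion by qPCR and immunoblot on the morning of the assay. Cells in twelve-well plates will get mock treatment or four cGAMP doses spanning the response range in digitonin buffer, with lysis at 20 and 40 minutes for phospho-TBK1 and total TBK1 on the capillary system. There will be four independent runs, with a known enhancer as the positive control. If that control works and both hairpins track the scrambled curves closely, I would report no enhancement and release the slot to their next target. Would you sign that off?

The most plausible way to get a false negative here would be a STING response too weak to measure or already at its ceiling. Delivering cGAMP with digitonin works best in cells with plenty of STING, and some breast cancer lines have very little. However, your doses span the response range, and a working enhancer in each line would show that there is both a signal and room for it to rise. Sampling at 20 and 40 minutes should catch a faster onset as well as a larger early response.

Digitonin also bypasses cGAS and normal cGAMP uptake, so you would miss an effect of FGFR1 on either. That would matter for a question about DNA sensing in general, but your client has asked about the step from STING to TBK1, which direct delivery isolates. Permeabilization could disturb receptor signaling during the assay, although the cells will have had their different FGFR1 levels right up to treatment, and I see no specific reason to expect such a brief exposure to erase the consequences. Later effects on interferon output lie outside the request.

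Stable pools can drift or lose their knockdown, but you are checking RNA and protein on the morning of the assay. Residual FGFR1 or adaptation could conceivably conceal a role that a knockout or acute inhibitor would reveal, which limits the claim to knockdown, as commissioned. An off-target effect canceling a real enhancement is unlikely to do so equally with two hairpins. Mock wells and total TBK1 will expose shifts in baseline or abundance, and close agreement over four independent runs leaves little room for a substantial effect.

Yes, I would sign that off with no added experiments. If the results come out as you describe, report that stable FGFR1 depletion of at least 85% did not detectably enhance cGAMP-induced TBK1 phosphorylation at 20 or 40 minutes in either line, and release the slot.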